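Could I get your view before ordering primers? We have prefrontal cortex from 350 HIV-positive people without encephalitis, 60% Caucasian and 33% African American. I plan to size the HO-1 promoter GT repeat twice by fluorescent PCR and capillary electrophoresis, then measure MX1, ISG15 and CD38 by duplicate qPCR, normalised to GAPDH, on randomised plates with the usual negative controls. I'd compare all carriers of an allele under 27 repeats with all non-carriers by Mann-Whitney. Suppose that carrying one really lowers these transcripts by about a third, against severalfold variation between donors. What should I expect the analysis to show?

Pooling works best when carriers and non-carriers have similar ancestry, and HO-1 repeat distributions do differ between your groups. Confounding, however, needs differences in both carriage and expression. Even a 15-point imbalance in racial composition between genotype groups, combined with a twofold racial difference in expression, would shift the comparison by only about 10%. That could alter your estimate but is unlikely to create or erase a reduction of a third. A comparison stratified by race will check it.

GAPDH normalisation also assumes reasonably intact RNA and a stable reference, which autopsy cortex provides less reliably than fresh cells. Degradation and agonal state would have to track genotype to bias the result, and there is little reason to expect that. They should mainly add scatter, which short amplicons will limit. Repeat sizing is much less demanding of the tissue, although a sequenced allele standard is useful for placing the 27-repeat boundary.

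A reduction of a third is about 0.58 cycles. Assuming roughly half your donors are carriers and the between-donor standard deviation is 1.5 cycles, the standard error of the difference is about 0.16 cycles. That gives roughly 90 to 95% power per transcript, falling to about 75% if the standard deviation is 2 cycles.

You should therefore expect significantly lower expression in carriers, with medians around two-thirds of those in non-carriers and heavily overlapping distributions. P values will probably be below 0.01, although one transcript could miss significance. I would order the primers.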